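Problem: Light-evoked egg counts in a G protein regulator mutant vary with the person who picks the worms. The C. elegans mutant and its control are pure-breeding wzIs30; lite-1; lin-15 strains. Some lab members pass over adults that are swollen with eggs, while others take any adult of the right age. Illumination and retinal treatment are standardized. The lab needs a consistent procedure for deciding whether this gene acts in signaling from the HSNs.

Likely cause: Some animals with two copies of wzIs30 form defective HSNs and retain eggs, so different pickers include different numbers of them. The mutation may increase this damage, in which case the control does not cancel it. Agreeing to discard swollen worms is also risky, because the mutation itself may cause retention and you would remove its most affected carriers.

Fix: Avoid the double dose altogether.

1. Establish and genotype transgene-free counterparts of both strains, preserving lite-1 and lin-15.
2. Put homozygous wzIs30 males with hermaphrodites of their own counterpart strain.
3. Have everyone choose offspring by the same rule: late L4 hermaphrodites showing YFP. Self progeny will be dark.
4. Allow 24 hours with or without all-trans retinal, then give about 20 per group a 60-second light exposure.
5. Start from the parents each time, because heterozygotes do not breed true.

Verification: Score HSN cell bodies, neurites and synapses at the vulva in mutants, controls and rescue lines. Persistent malformation rules out a purely signaling interpretation. No reliable damage rate is available, so comparing anatomy and egg retention at one and two copies is the way to confirm this diagnosis.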